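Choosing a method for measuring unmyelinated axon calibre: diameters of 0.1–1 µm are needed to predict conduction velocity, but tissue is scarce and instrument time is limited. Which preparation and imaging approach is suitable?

Use conventional TEM of transverse resin sections. It resolves the smallest axons, needs only a millimetre of tissue and takes an hour or two of imaging per sample.

Fix in 2.5% glutaraldehyde and 2% formaldehyde, postfix in 1% osmium and embed in epoxy. Check orientation on a semithin section, then cut at 70 nm and stain with uranyl acetate and lead citrate.

Sample fields systematically at 2 to 4 nm per pixel, measuring at least 200 axons per specimen. Use minimum Feret diameter, which tolerates oblique cuts. Velocity scales roughly with the square root of diameter, so 20% shrinkage lowers predictions by about 10%.

High-pressure freezing preserves calibre better if the tissue is fresh and under 200 µm thick. Volume EM is worthwhile only if variation along axons matters.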